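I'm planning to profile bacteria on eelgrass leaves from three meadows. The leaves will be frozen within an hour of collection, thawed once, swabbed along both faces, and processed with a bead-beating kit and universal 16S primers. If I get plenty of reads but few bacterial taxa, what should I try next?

Overgrowth by a few species in transit is the obvious suspect, but an hour leaves little time for that. Consider instead that you are scraping a thin film off tissue full of competing template. Collection that injures a host can release its DNA, which then takes a share of a fixed number of reads. Here, leaf chloroplasts could crowd out rare bacteria and make a rich community look poor.

On kelp, even after freezing, washing can give fewer chloroplast reads than swabbing, probably because more host cells stay intact. For eelgrass this is a suspicion, so check what fraction of your reads is chloroplast, and compare swabs with washes on triplicate pieces.

For the wash, shake leaves for two hours at 25 °C in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme mix. Remove debris at 300 × g for 15 minutes, and pellet bacteria from the supernatant at 10,000 × g for 10 minutes. Use a bead-free kit such as GeneJET for both sets. Switch to washing if it lowers the chloroplast fraction and raises bacterial read counts.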